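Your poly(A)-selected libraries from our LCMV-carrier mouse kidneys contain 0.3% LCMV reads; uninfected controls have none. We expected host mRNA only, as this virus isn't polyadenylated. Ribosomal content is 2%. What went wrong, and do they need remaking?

Nothing went wrong, and the libraries don't need remaking. Poly(A) selection enriches for polyadenylated RNA but always carries some other RNA along. Your 2% ribosomal content shows that it worked well, since rRNA starts at roughly 80 to 90% of the total and isn't captured by design either.

Carrier kidneys contain a lot of LCMV RNA, so 0.3% is quite plausible from nonspecific carryover and some binding of A-rich stretches to the oligo-dT beads. The absence of viral reads in the uninfected controls supports a real signal from the tissue and argues against cross-contamination or misalignment.

Go ahead with the host analysis as planned. The viral reads cost you almost no depth. Align to a combined mouse and LCMV reference, then leave the viral genes out of the matrix used for normalisation and differential expression. If you'd like a quick check, view the S and L segments in IGV, where you should see reads spread across both, probably unevenly and with more on S.

Treat the viral percentage only as a rough indication of burden, because incidental capture can vary between preparations. For a proper viral load, run RT-qPCR on the leftover total RNA with random or gene-specific priming. New libraries would only be worthwhile if you wanted to study the viral RNAs themselves, in which case use stranded, rRNA-depleted ones.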